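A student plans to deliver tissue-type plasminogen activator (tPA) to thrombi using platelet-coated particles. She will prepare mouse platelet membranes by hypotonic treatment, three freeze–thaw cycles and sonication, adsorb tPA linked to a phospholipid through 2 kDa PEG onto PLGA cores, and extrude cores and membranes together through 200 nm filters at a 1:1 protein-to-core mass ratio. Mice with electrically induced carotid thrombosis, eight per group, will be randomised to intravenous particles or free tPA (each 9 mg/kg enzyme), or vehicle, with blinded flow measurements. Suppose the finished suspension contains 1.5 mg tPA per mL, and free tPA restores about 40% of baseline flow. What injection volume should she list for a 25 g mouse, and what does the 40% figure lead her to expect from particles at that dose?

I'll start with the dose. A 25 g mouse at 9 mg/kg needs 0.225 mg of tPA, which at 1.5 mg/mL is 0.15 mL. That is 6 mL/kg, reasonable for a slow intravenous injection. The 1:1 ratio describes membrane protein and cores, so it doesn't enter this calculation.

I wonder whether the PEG and enzyme could cover the platelet adhesion proteins. A 2 kDa PEG coil spans roughly 3–4 nm and tPA adds several more, whereas the major platelet receptors can reach roughly 20 nm or beyond. The conjugate also goes onto the cores before the membrane does. Abolishing adhesion would take a dense outer layer blocking most receptors on each particle, which seems unlikely here.

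Then I should consider the reverse, that the membrane hides the enzyme or coupling reduces its activity. Some loss is plausible, but extruded coats are often incomplete, and a lipid-anchored conjugate can redistribute into the membrane. If half the activity were available, the particles would need about twice the local delivery to break even. Free tPA clears within minutes, so longer circulation and clot binding could reasonably supply that. A plasminogen activation assay on intact particles would show how much ground they have to make up.

As for the 40%, it tells me that this dose is active and that the model leaves room for improvement. It contains no information about particle accumulation, and flow depends too steeply on the open lumen for me to scale it into a particle result.

She should list 150 µL per 25 g mouse, given slowly, with free tPA and vehicle matched in volume. Her reasonable working expectation is that particles will restore more than about 40% of baseline flow at the same time point, while vehicle arteries stay largely blocked. The 40% is the benchmark to beat, and the size of any advantage has to be measured.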